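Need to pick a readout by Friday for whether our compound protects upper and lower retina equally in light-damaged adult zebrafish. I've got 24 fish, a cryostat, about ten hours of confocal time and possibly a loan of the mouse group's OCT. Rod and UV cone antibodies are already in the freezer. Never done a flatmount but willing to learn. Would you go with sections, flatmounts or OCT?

I'd go with sections. A dorsoventral cut through the optic nerve gives you upper and lower retina together, works with both antibodies and fits your confocal time.

Use eight damaged fish with compound, eight with vehicle, and four undamaged fish for each treatment. Collect about three days after light onset, before regeneration obscures the loss. Nick the dorsal cornea, fix overnight in 4% paraformaldehyde, sink in 30% sucrose and cut at 12 to 14 µm.

Divide the halves at the midpoint of the retinal arc. The nerve lies ventrally, so splitting there can label ventral damage as dorsal. On quick widefield overviews, measure the percentage of each half lesioned, separately for rods and UV cones. Rod loss can form a narrow central band that boxes midway along each half would miss.

Count rod nuclei and UV cones blind in one 300 µm length per half, at fixed distances from the midpoint chosen from the vehicle lesions, averaging three sections per fish. That is 144 fields, or about seven hours at three minutes each. Normalise to the matching undamaged region and test the treatment by region interaction, with fish as the replicate. Far ventral retina is often spared, so check your vehicle fish first, as you can't measure protection where there is no damage.

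Flatmounts are better for mapping patchy UV cone loss, but stacked rod nuclei are slow to image and the dissection takes practice. Keep the second eyes fixed for that. OCT is useful for following the same fish over time, but a mouse system may need different optics, and thickness alone won't separate rods from UV cones, so I wouldn't plan around the loan.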